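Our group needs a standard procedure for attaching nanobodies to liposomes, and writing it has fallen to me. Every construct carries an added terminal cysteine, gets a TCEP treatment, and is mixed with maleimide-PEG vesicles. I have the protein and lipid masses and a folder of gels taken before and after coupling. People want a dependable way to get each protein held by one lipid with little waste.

My first concern is what else TCEP reduces. The fold contains a disulfide, and being buried does not guarantee its safety. A 200-fold excess for 15 minutes at room temperature, followed by 8 mol% maleimide, can apparently anchor a protein three times. Scoring only leftover protein would reward that outcome.

I will therefore reread the gels, dividing each conjugate's mass gain by the PEG-lipid mass. I want an answer near one.

My default will be 200-fold TCEP for 5 minutes at room temperature or 15 on ice, then immediate spin desalting. The vesicles will contain maleimide-PEG-lipid and methoxy-PEG-lipid at 4 mol% each.

The evidence for those settings is narrow, so every new construct gets a few reductions and maleimide levels at constant total PEG, with one deliberately harsh lane. I must sample after quenching but before dialysis removes the free protein. Both the coupled fraction and the singly anchored share need to be high.

Finally, gels cannot establish function. I will require binding tests on cells with and without the receptor, plus free nanobody competition.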